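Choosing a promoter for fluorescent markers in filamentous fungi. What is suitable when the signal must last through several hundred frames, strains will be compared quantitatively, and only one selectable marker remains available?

Use the constitutive gpdA promoter in Aspergillus, or your species' gpd or tef1 equivalent, with a single copy targeted to the same locus in every strain. Verify copy number, and generally avoid alcA or ccg-1, whose output depends strongly on culture conditions.

To spare your marker, put all reporters on one construct, or use a recyclable cassette such as pyrG flanked by direct repeats, removed by selection on 5-FOA.

If the fusion disturbs growth, or you are comparing the protein's own abundance, use its native promoter and locus. Lifeact may need a weak or tunable promoter, since even moderate expression can stabilise actin cables in A. nidulans, so check cable dynamics as well as growth. Lasting several hundred frames depends largely on fluorophore and light dose, so choose a photostable protein such as mStayGold and test a full-length recording before building the remaining strains.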